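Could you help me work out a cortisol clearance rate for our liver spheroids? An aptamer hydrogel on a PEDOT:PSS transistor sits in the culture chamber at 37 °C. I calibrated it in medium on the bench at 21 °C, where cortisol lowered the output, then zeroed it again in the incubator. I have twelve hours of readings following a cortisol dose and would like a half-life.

Recalibrate that device at 37 °C before fitting any decay. Cortisol is neutral, so the transistor sees it through the shape change it causes in the DNA. Warming alters the unbound shape, and a layer that contracted on your bench may stay still or extend in the incubator. Zeroing corrects none of this, so clearance could look like accumulation.

1. Stabilize the sensor in cell-free medium at 37 °C.
2. Add increasing cortisol concentrations, waiting about 15 minutes each. Run triplicates and a nonbinding-strand control.
3. Fit the signed change from baseline to S = Smax·c/(K + c), where c is concentration, K is the apparent dissociation constant, and the plateau Smax may be positive or negative.
4. Convert your unsaturated readings with c = K·S/(Smax − S).
5. If ln c falls linearly with time, with slope −k, the half-life is 0.693/k. Check that the sensor follows falling standards much faster than this.

If the warm calibration is flat, your recording cannot give a rate, even though cortisol may still bind. Screen other aptamers across temperatures and repeat with one that responds at 37 °C.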